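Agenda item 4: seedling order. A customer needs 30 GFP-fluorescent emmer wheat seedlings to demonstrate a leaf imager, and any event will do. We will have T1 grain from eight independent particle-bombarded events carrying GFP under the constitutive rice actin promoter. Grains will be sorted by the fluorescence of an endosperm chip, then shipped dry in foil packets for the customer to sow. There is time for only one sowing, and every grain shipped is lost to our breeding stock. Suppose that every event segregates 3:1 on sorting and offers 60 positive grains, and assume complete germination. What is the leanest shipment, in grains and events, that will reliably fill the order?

What I score is fluorescence in endosperm, and what the customer needs is fluorescence in a leaf. Embryo and endosperm normally inherit the same parental alleles, so a positive chip is good evidence that the seedling carries GFP. The 3:1 ratio has then already done its work, and I needn't add a quarter for nulls. Germination is given, so that costs nothing either.

Carrying GFP isn't the same as expressing it in leaves, though. Rice actin is normally active there, but bombardment often inserts multiple or rearranged copies, and position effects or silencing can leave an event bright in endosperm and dim in green tissue. Segregating as one locus doesn't exclude a multicopy array. I have no leaf result for these T1 plants, and no second sowing to recover with.

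Such failures would tend to run through a whole event. Thirty grains from one event could all disappoint together, and sixty would hardly be safer. Since the cost is counted in grains, spreading them over all eight events buys protection for free and spares each breeding stock.

How much surplus do I need? Four per event gives 32, which fails if just one event is dark. Five gives 40, surviving two dark events only if every remaining seedling is good. Six gives 48, surviving three, or two with six stray dim seedlings besides. If I assume, purely for planning, that 15% of events fail, 40 grains fall short about one time in ten and 48 about one in fifty, before individual losses. Those eight extra grains seem worthwhile, while 56 still wouldn't survive a fourth failed event.

I would ship 48 chip-positive grains, six from each of the eight events. That covers the risk of up to three events fluorescing in endosperm but not in leaves. I'm fairly confident it will fill the order, though the failure rate behind that margin is my estimate.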